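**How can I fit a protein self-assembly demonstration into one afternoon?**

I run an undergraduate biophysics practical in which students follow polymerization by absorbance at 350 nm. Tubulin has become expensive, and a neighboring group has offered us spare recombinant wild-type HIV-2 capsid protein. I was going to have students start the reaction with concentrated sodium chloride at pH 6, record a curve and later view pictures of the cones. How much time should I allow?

**Best answer:** An hour should usually do, provided you swap the chloride for glutamate. Your salt and pH come from HIV-1 work. With HIV-2 protein, the class could watch a flat line for days, even with 3 M NaCl and IP6. In 1 M glutamate, the solution clouds in seconds to minutes. Either the sodium or the potassium salt works, but don't count on acetate.

Change the pH to 7.0 as well. That produces cones and tubes, whereas acid would fill your pictures with little spheres.

Have students prepare wells for final concentrations of 1 M glutamate, 50 mM HEPES and 1 mM IP6. They should add protein to 200 µM at the last moment and read immediately at 37 °C, alongside a well without protein. If the rise is too quick to capture, drop the glutamate to about 0.7 M.

Not every lab sees the same behavior, so rehearse with both salts before term starts. Get that trial material under an electron microscope too, because plain aggregation can also produce a convincing curve.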